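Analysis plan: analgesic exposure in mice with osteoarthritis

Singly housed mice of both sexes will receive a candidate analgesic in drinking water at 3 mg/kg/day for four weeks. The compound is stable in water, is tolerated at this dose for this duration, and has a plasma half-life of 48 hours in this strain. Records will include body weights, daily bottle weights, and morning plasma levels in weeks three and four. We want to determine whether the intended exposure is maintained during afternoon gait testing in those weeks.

The standard analysis converts bottle losses into a daily dose, and its weakness is that it ignores when animals drink. This matters when a drug clears quickly, because mice drink mainly at night. Meloxicam, with a half-life near 2.3 hours, can fall below estimated therapeutic levels by day even at doses that harm the gut.

Our compound's half-life is 48 hours. Even twelve hours with no drinking would leave 0.5^(12 ÷ 48), or 84%, of the morning concentration. Testing also begins after seven half-lives, when levels should be essentially at steady state. Daily intake and morning plasma are therefore suitable measures, and we will use the standard analysis.

For each mouse, we will subtract spillage measured in empty cages and calculate dose as concentration (mg/mL) × intake (mL/day) ÷ weight (kg). We will summarize dose and plasma concentration by sex and week, flagging days of reduced drinking. Morning concentrations will serve as close estimates of afternoon exposure, with no additional bleeds. Whether that exposure relieves pain will be assessed in the gait analysis.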